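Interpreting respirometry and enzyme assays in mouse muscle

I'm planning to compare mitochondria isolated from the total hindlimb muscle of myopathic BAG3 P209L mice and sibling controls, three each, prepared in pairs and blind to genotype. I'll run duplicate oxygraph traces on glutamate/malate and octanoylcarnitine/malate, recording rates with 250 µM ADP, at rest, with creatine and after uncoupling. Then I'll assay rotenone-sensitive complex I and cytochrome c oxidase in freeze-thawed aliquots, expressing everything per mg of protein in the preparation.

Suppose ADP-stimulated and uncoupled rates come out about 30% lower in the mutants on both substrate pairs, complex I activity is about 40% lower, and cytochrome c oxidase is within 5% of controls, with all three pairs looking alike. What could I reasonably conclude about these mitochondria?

Every number here is a rate divided by total protein, so I first ask what is in that protein. Myopathic muscle could shed more myofibrillar debris or aggregates into the mitochondrial pellet, making normal mitochondria look weak. To produce a 40% fall in complex I, the mitochondrial share of protein would have to fall by about 40%. Cytochrome c oxidase should then fall similarly, yet it is within 5% in the same preparations. Dilution would need a coincidental rise of about two-thirds in oxidase per mitochondrion to stay hidden, so I consider it unlikely.

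Next I wonder whether the mutant mitochondria simply suffer more during isolation. Losing cytochrome c or matrix NAD would lower oxygen consumption with perfectly normal complex I. But the freeze-thawed assay supplies its own NADH and electron acceptor, so those losses would leave it unchanged, and rotenone sensitivity excludes other NADH-oxidising activities. The 40% deficit therefore points to the enzyme itself.

The respiration fits that reading. Uncoupling bypasses ATP synthase and adenine nucleotide transport, so a deficit that persists lies in substrate oxidation or electron transport. Both substrate pairs depend on complex I. Octanoylcarnitine also feeds electrons in through the electron transfer flavoprotein, but beta-oxidation still needs its NADH reoxidised. A 30% fall in flux alongside a 40% fall in enzyme activity is plausible.

I would conclude that the isolated mutant mitochondria have reduced respiratory capacity on these substrates, with a complex I deficit that probably accounts for much of it, while cytochrome c oxidase is preserved. That describes the mitochondria recovered from mixed hindlimb muscle. It does not tell me whether complex I is less abundant or less active per molecule, whether complexes II and III are normal, or whether the defect follows directly from mutant BAG3 or is secondary to the myopathy.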